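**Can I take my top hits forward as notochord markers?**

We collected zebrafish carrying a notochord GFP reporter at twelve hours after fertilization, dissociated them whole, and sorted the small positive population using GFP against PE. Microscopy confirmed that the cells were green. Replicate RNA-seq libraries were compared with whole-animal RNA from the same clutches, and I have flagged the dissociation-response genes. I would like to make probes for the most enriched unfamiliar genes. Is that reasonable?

**Best answer**

A ranking like yours comes from dividing each gene's abundance in everything the sorter collected by its abundance in the whole animal. Plentiful transcripts exclusive to any collected cell type therefore rise highest.

That can cause trouble in larvae with differentiated digestive organs. Pancreatic cells may pass both gating and microscopy through autofluorescence or weak reporter activity, and their enzyme transcripts can then push real markers far down the table.

Your animals, however, were twelve hours old. At that stage they are forming their early somites and have no differentiated exocrine pancreas, so the enzyme-rich cells responsible do not exist yet. You have no reason to add a dissection or a second label on that account, or to skip your highest-ranking genes.

Go ahead with the top candidates. As usual, confirm that familiar notochord genes are enriched, then run whole-mount in situ hybridization on embryos of the same stage. Keep the genes that stain the notochord cleanly, and note any expression in neighbouring tissues.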